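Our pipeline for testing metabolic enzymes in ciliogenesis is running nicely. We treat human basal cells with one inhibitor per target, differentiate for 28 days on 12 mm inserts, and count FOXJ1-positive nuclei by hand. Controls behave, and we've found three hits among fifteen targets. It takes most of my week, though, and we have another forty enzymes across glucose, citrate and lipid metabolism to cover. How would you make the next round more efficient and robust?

I'd automate the counting first, then move to smaller inserts and put the time saved into confirming hits. The main scientific weakness is using one inhibitor per target, which leaves both hits and misses uncertain.

1. Automate on images you already have. Segment nuclei with StarDist or Cellpose, measure FOXJ1 in CellProfiler or QuPath, and set thresholds from each batch's controls. Check that this recovers your three hits. Report percent positive alongside total nuclei, which exposes toxicity.

2. Switch to 6.5 mm inserts in 24-well format, which need about a third of the cells. Plates with joined inserts make feeding faster. The 96-well versions are worthwhile if you have an automated imager, but take more optimisation.

3. Test an earlier endpoint. FOXJ1 appears before mature cilia, so compare day 14 with day 28 using your controls and hits in the new format. If they separate well, screen at day 14 and keep day 28 to distinguish delay from blockade.

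4. Screen two doses in duplicate, around the published cellular effective concentration and threefold higher. That is 160 inserts plus controls, manageable in three staggered batches. Give each plate three vehicle inserts and one known hit, randomise positions and normalise within plates.

5. Simplify feeding. Freeze single-use 1,000-fold stocks in the plate layout, match DMSO at 0.1%, and reserve one cell bank and medium lot for the whole screen.

6. Confirm hits in three donors with a structurally unrelated inhibitor, then use CRISPR or metabolite rescue for the best. Run each metabolite alone too, since 5 mM acetate or citrate may itself block airway differentiation and hide a rescue. Add acetylated tubulin, since FOXJ1-positive cells can still fail to build cilia, and KRT5 and SCGB1A1 to reveal a general differentiation block.

Before ordering compounds, check the forty targets against public airway single-cell data and drop those that aren't expressed. Start with the committed step of each pathway branch, and send enzymes without a selective inhibitor straight to knockout, because a negative with a poor compound tells you very little. In your citrate set, blocking SLC25A1 or ATP citrate lyase can reduce ciliation, though not with every inhibitor or culture system. Before accepting a negative for either, check that histone acetylation fell, as a sign of acetyl-CoA depletion, and try knockdown or the lyase inhibitor BMS-303141.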